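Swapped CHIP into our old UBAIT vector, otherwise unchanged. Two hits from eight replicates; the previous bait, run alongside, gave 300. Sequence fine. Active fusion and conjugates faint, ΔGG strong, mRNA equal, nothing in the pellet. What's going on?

Most likely your old vector carries wild-type ubiquitin and the CHIP fusion is destroying itself. Check ubiquitin residue 48 in your sequence. Equal mRNA, an empty pellet and strong ΔGG point to turnover that depends on the fused ubiquitin being active. CHIP's U-box recruits E2s and readily builds chains, so it probably extends them from that lysine, sending the fusion and whatever it traps to the proteasome. Some baits tolerate wild-type ubiquitin, so your previous bait doesn't clear the vector.

If it is lysine, rebuild with K48R, including ΔGG and any bait you compare with CHIP.

To check for degradation, treat active, ΔGG and K48R cells with or without 10 µM MG132 for four hours, lyse in hot SDS and blot for the tag. Recovery of the active band or its smear supports this. Compare a fusion carrying H260Q, which disrupts E2 binding, to see whether CHIP's own ligase activity is responsible.

Even with K48R, endogenous ubiquitin can still modify CHIP and its partners. H260Q may be more stable but trap poorly, since an E3 trap normally relies on its own E2 recruitment. A short induction with MG132 before harvest is the fallback.

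If MG132 does nothing, try 100 nM bafilomycin A1 for four to six hours, as CHIP also routes clients to autophagy. If hot SDS alone restores the signal, you are losing it during lysis.

Hold off on more MS until you see a solid ladder, with shifted HSC70 or HSP70 in the pulldown as your positive control.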